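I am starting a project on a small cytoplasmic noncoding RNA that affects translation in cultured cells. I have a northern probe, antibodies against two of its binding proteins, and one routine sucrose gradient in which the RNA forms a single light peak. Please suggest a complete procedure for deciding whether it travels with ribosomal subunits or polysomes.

That light peak could be RNA released during handling. Spin a native lysate for about 16 hours to resolve light particles, and blot for both proteins. If the RNA has separated from them, suspect a fragile complex.

Preserving such a complex can take much more formaldehyde than polysome protocols normally use, so dose is your main decision. Test 0, 0.5, 1 and 2%, plus one higher concentration. Expect to need about 2%, although that figure rests on one RNA in one cell line.

1. Give two 80% confluent 15 cm dishes per dose 100 µg/mL cycloheximide for 5 minutes, and include it thereafter.
2. Rock for 10 minutes at room temperature in serum-free medium with methanol-free formaldehyde. Add glycine to 100 mM and promptly harvest and wash in cold PBS.
3. Suspend in 0.5 mL of 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl with DTT and inhibitors. Add 0.5% each of Triton X-100 and deoxycholate.
4. Sonicate on ice with five 10-second microtip pulses near 30% output. This opens fixed cells while leaving polysomes detectable.
5. Clear for 10 minutes in a cold microcentrifuge, filter at 0.45 µm and fractionate on 10–50% sucrose.
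6. Combine 400 µL per fraction with 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT. Shake with 0.4 mg proteinase K for an hour each at 42°C and 55°C, then purify RNA. Heat separate immunoblot aliquots at 95°C for 15 minutes.
7. Locate subunits by rRNA and calculate retention as target signal from 40S downward divided by total target signal.

Adopt the dose where retention flattens, or the highest allowing efficient lysis, and tolerate the broader peaks. Both partners should now follow the RNA while eIF3 stays concentrated at 40S. Confirm with an unfixed aptamer pull-down against an aptamer-only control, and report comigration rather than occupancy.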